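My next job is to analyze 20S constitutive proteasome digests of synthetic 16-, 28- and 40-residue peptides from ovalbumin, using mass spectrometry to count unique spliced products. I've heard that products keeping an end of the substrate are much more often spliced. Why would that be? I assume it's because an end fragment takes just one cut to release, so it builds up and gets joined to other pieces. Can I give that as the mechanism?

I can count on the pattern: roughly half of terminal products are assigned as spliced, versus about an eighth of internal ones. Pooled, my 16-mer in particular would exaggerate splicing in ovalbumin.

My mechanism is only a candidate, though. Non-spliced terminal products are more abundant than internal ones, which fits, but spliced terminal products show no such advantage. Some of the gap might instead reflect different minimum lengths being used to identify spliced and non-spliced peptides. I'll require eight residues for both.

The rest of the work doesn't depend on the explanation. I'll subtract enzyme-free products, then look for faulty precursors in the undigested stocks and drop anything sharing their junctions, since digested impurities mimic splicing and slip past that control. Key hits get repeated with independently made substrate.

Anything containing the first or last substrate residue, in either partner, goes in the terminal class, and everything else is internal. I'll mention the one-cut idea as a possibility and compare the three substrates on the spliced share of each class.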